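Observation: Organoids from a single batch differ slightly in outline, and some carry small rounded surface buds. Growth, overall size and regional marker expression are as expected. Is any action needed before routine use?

No action is needed, and the batch can go into routine use. Organoids organise themselves, so slight differences in outline are normal even within one batch. In neural organoids, small rounded buds are usually just local growth of neuroepithelium. Expected growth, size and regional markers are much better evidence of quality than a uniform shape.

Keep the current medium and feeding schedule, and leave the buds in place, since trimming only injures healthy tissue. A few ordinary habits will help you get consistent results:

1. Allocate organoids to experimental groups at random, including the budded ones, because picking only the roundest can bias the sample.
2. Use several organoids per condition, and repeat important comparisons in independent batches, ideally three, since batches often differ more than the organoids within them.
3. Take a few brightfield images with a scale bar now, so that you have a reference for an acceptable batch.
4. Transfer them with a wide-bore tip to avoid shearing off the buds.

The batch would only need another look if something changed, such as the appearance of enlarging fluid-filled cysts, ragged edges with heavy shedding, or stalled growth. In that case, set the affected organoids aside and repeat the marker staining on a few of them.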